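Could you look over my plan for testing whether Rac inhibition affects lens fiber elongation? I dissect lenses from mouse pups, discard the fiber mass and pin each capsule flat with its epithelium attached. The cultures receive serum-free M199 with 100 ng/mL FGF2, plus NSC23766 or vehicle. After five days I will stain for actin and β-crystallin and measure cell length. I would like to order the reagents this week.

The customary choice is about 100 ng/mL FGF2, and its weakness appears when it is carried over to maintaining intact lenses. Those need only around 1 ng/mL for a day, and higher doses suppress basal protrusions and tighten fiber packing in the controls. You, however, have removed the fiber mass and are asking epithelial cells to become fibers. That requires the high dose, so go ahead with 100 ng/mL.

Distribute explants from each litter among FGF2 with vehicle, FGF2 with NSC23766, and vehicle without FGF2 as an undifferentiated reference. Add the inhibitor shortly before the growth factor, match the solvent across dishes, and renew both whenever you change the medium. Run a short inhibitor titration first to find a concentration that leaves the cells attached and viable for all five days.

At the end, confirm that FGF2 with vehicle produced elongation and β-crystallin accumulation. Then compare cell lengths with the labels hidden, averaging within each explant and accounting for explants that came from the same animal.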